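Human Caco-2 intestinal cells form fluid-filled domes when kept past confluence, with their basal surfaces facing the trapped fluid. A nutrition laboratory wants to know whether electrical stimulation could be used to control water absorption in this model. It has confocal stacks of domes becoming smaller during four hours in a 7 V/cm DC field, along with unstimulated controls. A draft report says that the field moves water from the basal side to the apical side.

Question 1. Why does shrinkage not establish the report's claim?

Answer. A field can make the surrounding monolayer migrate, probably compromising dome rims. Domes may then drain even while transport runs inward. Unstimulated controls lack this directed movement, and extra replicates preserve the error.

Question 2. What should the laboratory do?

Answer. It should stall migration and confirm the stall locally. It first titrates the PI3K inhibitor LY294002 on flat Caco-2 sheets at 7 V/cm. The kidney cell dose, about 25 µM, is only a starting point, and excess can reverse migration. After removing any silicone stencils, it preincubates for an hour and maintains the dose, running field and sham with and without drug. It estimates transport only from domes whose surroundings fall below a speed cutoff chosen from shams, blind to volume.

Question 3. What outcome would overturn the draft?

Answer. Stationary domes swelling relative to drug-treated shams would do so, fitting the idea that fields fill lumens regardless of polarity. The dome evidence comes from one kidney line and one inhibitor, so the laboratory should plot volume change against speed and test ion transport blockers. Continued shrinkage indicates outward transport only once movement and leaks are excluded.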